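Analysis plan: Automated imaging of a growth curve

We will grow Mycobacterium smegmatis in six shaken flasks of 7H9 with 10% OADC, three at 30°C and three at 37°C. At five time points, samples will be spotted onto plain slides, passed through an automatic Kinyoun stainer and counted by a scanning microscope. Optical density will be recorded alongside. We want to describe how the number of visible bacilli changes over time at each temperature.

The scanner can count only cells that survive the stainer's rinses. Heat and albumin alone retain broth smears poorly, so losses could be mistaken for slower growth. All slides will therefore receive UV-C after heating, which makes the medium's albumin hold the cells.

We will spread 40 µL over a 1 cm circle, dry it thoroughly and heat it at 65°C for 2 hours. Uncovered smears will face the crosslinker lamps for a starting dose of 2.1 J/cm². Seconds equal 1,000 × dose ÷ irradiance in mW/cm², so a 5 mW/cm² unit would need 420 seconds.

Beforehand, one culture will supply a triplicate exposure series with matched controls under dark paper. Blinded counts of 100 fields at 1,000× will identify the shortest exposure giving good retention and color. Dilute early samples will be validated separately because UV can weaken staining. Medium blanks will show whether the software mistakes red background or debris for rods.

We will then hold the exposure constant and plot counts against time, treating each flask as one replicate.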